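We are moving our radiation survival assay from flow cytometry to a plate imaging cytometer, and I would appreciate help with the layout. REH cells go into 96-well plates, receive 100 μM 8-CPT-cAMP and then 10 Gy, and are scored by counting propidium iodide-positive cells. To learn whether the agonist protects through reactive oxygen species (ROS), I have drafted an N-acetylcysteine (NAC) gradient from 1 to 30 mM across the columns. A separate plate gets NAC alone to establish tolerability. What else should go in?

That layout could produce a convincing dose response with the wrong explanation. NAC plus 8-CPT-cAMP triggers apoptosis in REH cells even without irradiation, apparently for reasons unrelated to ROS removal. Expect a third or more to die at 10 mM and most at 30 mM, whichever instrument counts them. Your NAC-only plate would miss this. The low end of the gradient is not known to be safe either, so replace NAC with ascorbate.

1. Begin with an unirradiated plate containing vehicle, agonist, ascorbate and the combination. If the combination kills clearly more than either ingredient at 24 hours, change the scavenger. Background subtraction cannot repair a toxic pairing.
2. Once that passes, lay out the same four treatments on two matched plates at 4 × 10⁵ cells/mL. Give the scavenger wells 100 μM ascorbate for one hour.
3. Add 100 μM 8-CPT-cAMP to the agonist wells. After 45 minutes, give one plate 10 Gy and leave the other unirradiated.
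4. Read CellROX Green in parallel wells two hours after irradiation. Include 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate. Check that ascorbate suppresses the signal from your actual treatment as well as from peroxide.
5. Count propidium iodide uptake at 24 hours, looking at the unirradiated combination wells first.
6. If those are healthy, calculate radiation-specific killing for each treatment as 1 − (irradiated viability / matched unirradiated viability). Protection is the amount by which the agonist lowers this value.

If ascorbate reduces both ROS and protection, dependence is supported, and you should confirm it with another compatible scavenger. If ROS drops while protection holds, that argues against dependence. Death above the radiation-only level should make you suspect a toxic interaction. Repeat the first step whenever you change agonist or cell type.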